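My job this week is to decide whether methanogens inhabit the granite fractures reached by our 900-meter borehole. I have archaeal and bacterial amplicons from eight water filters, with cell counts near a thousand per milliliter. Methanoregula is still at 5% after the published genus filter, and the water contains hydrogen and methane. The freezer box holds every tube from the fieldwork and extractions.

That filter rests mostly on bacterial surveys, so Methanoregula would survive wherever it came from. Extraction blanks can contain methanogens too, and favorable gases cannot exclude that. I know of no safe percentage.

I will search the box for drilling-water, field, and extraction controls and sequence them with our archaeal primers, even without bands. Then I will compare exact variants before filtering. If ours recur in samples and never in controls, I will write "probable residents." Comparable representation means "possible contaminants." If there are no controls, I must leave their origin open.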